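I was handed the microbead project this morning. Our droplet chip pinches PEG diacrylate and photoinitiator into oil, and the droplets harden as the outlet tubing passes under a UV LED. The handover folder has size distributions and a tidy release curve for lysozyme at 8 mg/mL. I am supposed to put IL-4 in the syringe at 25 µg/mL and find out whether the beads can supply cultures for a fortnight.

The chip changes the shape, but the IL-4 would still sit through a radical polymerisation. If radicals damage or anchor a small amount of protein, the lysozyme curve would never show it, while my cytokine, about 300 times more dilute, could virtually disappear. That mechanism is unproven, but I should make empty beads and load them afterwards.

Small beads drain quickly, so I need something to hold positively charged IL-4. I will try 5% anionic 3-sulfopropyl acrylate potassium salt with 10% of the 4 kDa polymer. After curing and removing the oil, I will wash for five days in PBS, sterilise and rinse three times. Then the beads get 24 hours at 37 °C in five volumes of 2 µg/mL IL-4.

Assaying the leftover liquid and rinses against a bead-free tube gives me uptake. At each complete medium change, I will multiply concentration by volume, then divide the running total by uptake.

I cannot assume beads will last for weeks as bulk gels can. Day-14 medium must go onto cells alongside matched fresh IL-4 and empty-bead medium. Before anyone loads the syringe with cytokine, I want it assayed after LED exposure with and without initiator.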